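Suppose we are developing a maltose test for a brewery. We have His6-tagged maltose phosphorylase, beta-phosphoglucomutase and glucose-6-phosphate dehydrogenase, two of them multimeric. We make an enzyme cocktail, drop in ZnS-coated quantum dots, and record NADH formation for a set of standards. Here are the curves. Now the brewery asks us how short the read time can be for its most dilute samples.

That time depends on flux, so settle the assembly before you calibrate. These enzymes cross-link dots quickly, and a cocktail probably gives them random neighbors. Start with dots instead. Add phosphorylase, then mutase, then dehydrogenase, ten minutes apart. Following the pathway tends to beat the cocktail, while going backward does worse. Better still, supply a fresh third of the dots before each enzyme. Not every lab sees a gain, so run both preparations beside the cocktail at matched concentrations. Then repeat your standards with the winner and choose the read time.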